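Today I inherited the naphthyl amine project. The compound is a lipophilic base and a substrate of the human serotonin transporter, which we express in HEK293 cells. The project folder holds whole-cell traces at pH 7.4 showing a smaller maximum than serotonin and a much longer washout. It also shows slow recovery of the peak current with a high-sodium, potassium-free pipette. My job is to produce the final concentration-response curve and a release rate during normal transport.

A lipophilic amine crosses membranes in its neutral form, so the cell becomes a reservoir. The stored amine inhibits transport from inside, then leaks out and restarts it. Both the small maximum and the long washout could arise this way.

I will therefore collect the whole dataset at pH 5.5. The neutral fraction, 1/(1 + 10^(pKa − pH)), drops about 80-fold, whereas pH 6.5 buys only eightfold.

My bath will contain (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. The pipette, at pH 7.2, gets 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. That internal solution alone offers no protection.

After confirming that serotonin's Km stays around 1 µM, I will give 5-second pulses at −60 mV, scale them to 10 µM serotonin in each cell, and fit I = Imax·C/(Km + C). A downturn would suggest continuing accumulation.

Good amplitudes will not make buffer washout trustworthy, because a little escaping amine can still rebind. I must step from five to ten times Km directly into 100 µM cocaine at pH 5.5, within 100 ms, trapping transporters as they face outward. Serotonin gets the same treatment, and each decay gets a single exponential.

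The difference could disappear altogether, in which case it was rebinding. A shared rate near 3 s⁻¹ reflects the potassium-dependent return and resolves neither off-rate. Only persistent slowness would argue for slow release or a slow conformational step. I will then repeat with tenfold more substrate, where further slowing probably means residual permeation.

The old peak recovery cannot back up the washout, since it measures dissociation in exchange mode. I will label every rate with its ionic conditions.

This approach rests on few compounds, and other labs' outcomes are mixed, so I will compare buffer and cocaine in my own cells.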